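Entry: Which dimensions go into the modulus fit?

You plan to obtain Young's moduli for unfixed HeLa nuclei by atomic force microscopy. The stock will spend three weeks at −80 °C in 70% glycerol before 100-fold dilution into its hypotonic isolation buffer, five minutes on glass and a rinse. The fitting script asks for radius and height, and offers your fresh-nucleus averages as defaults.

Overwrite both defaults. At this stage, stored nuclei have only about three quarters of their fresh width and two thirds of their fresh height, so the defaults would bias the fit. Measure each nucleus's width optically and its height with the cantilever, and enter both into a contact model that includes adhesion. The soft periphery and stiffer core survive storage, but it is not known whether absolute stiffness does. Compare your moduli only with those of nuclei stored the same way and probed in the same buffer.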